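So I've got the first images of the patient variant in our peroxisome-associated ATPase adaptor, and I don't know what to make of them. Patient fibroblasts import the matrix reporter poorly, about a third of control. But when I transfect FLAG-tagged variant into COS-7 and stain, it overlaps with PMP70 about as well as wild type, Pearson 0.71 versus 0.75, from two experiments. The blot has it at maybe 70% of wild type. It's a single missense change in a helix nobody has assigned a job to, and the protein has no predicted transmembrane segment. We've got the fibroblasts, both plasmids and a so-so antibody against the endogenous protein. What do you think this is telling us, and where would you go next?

The variant may work poorly at peroxisomes, perhaps because that helix binds the ATPase, or be poorly recruited. Fixation and permeabilisation can wash out cytosolic protein, making weak targeting look normal, though this varies between proteins and needs checking live. Overexpression alongside normal COS-7 protein could also hide it. The small Pearson difference means little, and 70% abundance alone is unlikely to explain the defect.

1. Rescue the patient fibroblasts with each plasmid at low, matched expression, scoring import in FLAG-positive cells. Rescue by wild type alone supports a functional defect, while rescue by both suggests extra protein compensates. If neither works, question the variant's causality.
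2. Image GFP-tagged versions live in COS-7 at low, matched expression. Mask peroxisomes using mCherry-SKL and compare their share of background-subtracted whole-cell GFP.
3. Fractionate patient and control fibroblasts and blot the endogenous protein, where a so-so antibody often suffices. Less overall suggests instability, and a soluble shift suggests poor recruitment, but pelleting doesn't prove peroxisomal targeting.
4. If abundance and live targeting look normal, compare ATPase binding by FLAG pulldown, with ATP and magnesium present.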